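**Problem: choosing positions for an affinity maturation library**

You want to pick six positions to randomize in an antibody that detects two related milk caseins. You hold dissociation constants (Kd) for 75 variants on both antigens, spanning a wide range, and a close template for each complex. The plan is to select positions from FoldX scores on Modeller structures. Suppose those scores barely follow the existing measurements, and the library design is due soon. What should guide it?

Rebuild the measured variants with a second program, such as Rosetta, before dropping FoldX or picking positions. In the case of the antibody VRC01 and two related antigens, FoldX's correlation with affinity on Modeller structures is about half that on Rosetta structures. Minimization, side-chain repair and averaging leave that gap in place. If your antibody shares the problem, polishing the Modeller structures in those ways would still leave you rejecting a usable guide.

**Test.** Withhold 20 variants, making sure the remaining 55 run from weakest to tightest. Generate ten models per complex with each builder, from the same template and with the same minimization. Pass them all through RepairPDB, score them, and take each variant's mean.

Correlate the means with ΔG = RT ln Kd, the measured binding free energy. Treat each casein separately, because a shift in scores between antigens can turn a combined correlation backward. Plot correlation as models are added, and go to twenty if it has not leveled off.

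Finally, draw variants with replacement many times, using the same draw for both builders, to obtain a confidence interval for the difference in correlation.

**Action.**

- If one builder is clearly ahead, adopt it together with FoldX and verify the combination on the withheld variants.
- If they are clearly close, use the cheaper one, and test another score if neither correlates usefully.
- If the interval allows both readings, add measured variants.

*Will Rosetta definitely rescue our predictions?*

No. Its advantage has not been established for casein antibodies or for other relaxation settings, and either builder could come first. Even for VRC01, the best agreement is moderate. Use a pairing to prioritize your six positions if it holds up on the withheld variants. If none does, choose them from your measured mutations and the template's contact residues.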